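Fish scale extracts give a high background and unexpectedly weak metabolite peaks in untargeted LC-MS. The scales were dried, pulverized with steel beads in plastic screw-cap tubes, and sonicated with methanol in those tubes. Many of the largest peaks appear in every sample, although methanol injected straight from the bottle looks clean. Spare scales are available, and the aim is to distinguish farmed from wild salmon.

The likely source is bead-scratched plastic, which releases contaminants into methanol even when the tubes are of high quality. Removing background peaks afterward will not recover suppressed metabolites, so mill fresh scales. Before adding any solvent, transfer the dry powder alone to a clean, preweighed tube, with no scraping or rinsing. Weigh again, extract there, and divide each intensity by the transferred mass to account for losses. The size of the improvement is not well established, so check it by running milled blanks with and without the tube change.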